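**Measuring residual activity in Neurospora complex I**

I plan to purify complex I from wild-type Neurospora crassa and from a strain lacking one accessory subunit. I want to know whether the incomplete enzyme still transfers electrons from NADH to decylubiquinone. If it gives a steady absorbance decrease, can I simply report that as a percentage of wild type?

**Best answer**

An NADH slope counts every NADH-oxidizing enzyme present. In Yarrowia, the alternative dehydrogenase NDH2 can co-purify and make inactive complex I look active and piericidin-resistant. Neurospora has alternative dehydrogenases too, so assume carryover is possible.

Assay both preparations with NADH and with deamino-NADH, which complex I accepts but NDH2 uses poorly, each with and without 1 µM piericidin A. Carryover should appear as an insensitive rate with NADH only. Exclude that rate, and calculate your percentage from piericidin-sensitive deamino-NADH activity, using inhibited wild type as background.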